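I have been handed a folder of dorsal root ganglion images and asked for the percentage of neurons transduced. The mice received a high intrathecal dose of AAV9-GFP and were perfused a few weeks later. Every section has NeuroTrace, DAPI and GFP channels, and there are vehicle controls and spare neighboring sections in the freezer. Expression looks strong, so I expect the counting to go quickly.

My instinct is to outline on NeuroTrace with GFP hidden, but that assumes transduction spares the stain. At this dose, some of the brightest neurons can lack Nissl signal, and others may have been replaced by satellite cell nodules. I would understate transduction and overlook the injury.

So I need two passes, blind to treatment. First I'll outline nucleated NeuroTrace neurons (N) and count those above a GFP threshold set on the controls (P). Then I'll lay the outlines over unsaturated GFP images and add missed positives with neuronal size, shape and a nucleus (A). Doubtful profiles and clumps of tiny nuclei get their own tallies.

For each mouse, I'll report 100 × (P + A)/(N + A) beside 100 × P/N. This correction is unvalidated, and neurons lacking both signals would need another neuronal marker.

I'll also stain the spare sections with H&E, score mononuclear cells and nodules blind, and compare neuron numbers and sizes with controls. Lesions would make my figure a percentage of surviving neurons. If A is negligible and the tissue is healthy, NeuroTrace alone will do.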